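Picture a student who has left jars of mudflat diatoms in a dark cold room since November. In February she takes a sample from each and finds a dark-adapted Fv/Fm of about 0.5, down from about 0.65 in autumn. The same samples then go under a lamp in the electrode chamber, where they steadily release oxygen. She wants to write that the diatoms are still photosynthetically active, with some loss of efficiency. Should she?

Yes, she should. We worry about such a claim when Fv/Fm is the only evidence after long storage, because the ratio can linger near 0.5 when electron transport is no longer measurable. But remember what happened under the lamp. Her samples kept releasing oxygen, and that requires a sustained flow of electrons through photosystem II. Activity is already established. She can read Fv/Fm as the ordinary stress indicator it is, and report active cells whose maximum efficiency has fallen since autumn.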